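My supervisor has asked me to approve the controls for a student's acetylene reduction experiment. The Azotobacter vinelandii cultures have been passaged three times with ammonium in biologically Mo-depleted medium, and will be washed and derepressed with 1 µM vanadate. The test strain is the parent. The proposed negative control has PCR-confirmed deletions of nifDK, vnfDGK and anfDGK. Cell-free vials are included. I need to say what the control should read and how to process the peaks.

A hasty calculation would count ethylene already present in the acetylene as enzyme product, so I will keep those cell-free vials and subtract their signal.

Is there any reason for the control strain to rise above them? I would expect that if it lacked only vnfDGK and anfDGK. In Mo-depleted medium with vanadate, such a strain accumulates NifDK, plausibly loads it with the vanadium cofactor, and can produce as much ethylene as its parent. This student's strain also lacks nifDK. Whatever cofactor it makes, it has no nitrogenase catalytic protein to put it in, so it is a proper negative control.

I will approve the design as written. The control should read at about the blank level, and low standards will establish the detection limit. The parent needs standards covering its own larger peaks. The student should convert blank-corrected ethylene to nmol and divide by minutes, culture volume and OD600. Activity in the parent above the negative control can then be reported as nitrogenase activity in the usual way.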